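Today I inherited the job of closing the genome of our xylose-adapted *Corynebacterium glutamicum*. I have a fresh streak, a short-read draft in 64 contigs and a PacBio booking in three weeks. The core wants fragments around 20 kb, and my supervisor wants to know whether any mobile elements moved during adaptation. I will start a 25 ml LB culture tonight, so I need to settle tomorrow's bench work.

I need length, so beads (2–8 kb) are out, and detergent alone probably won't open these cells. Zymolyase has no glucan target here, but it also contains protease, plausibly why it can help release 20 kb DNA.

I'll give the pellet 30 units of 100T in 2 ml containing SDS, Triton X-100 and Tween-80 (2% each), DTT (5 mM), NaCl (250 mM), EDTA (2 mM) and RNase A (1 mg/ml). After 30 minutes at 50°C and 3 hours at 37°C, I'll phenol-chloroform extract gently and precipitate. Support is thin, so I'll compare a Zymolyase-free tube on a gel.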